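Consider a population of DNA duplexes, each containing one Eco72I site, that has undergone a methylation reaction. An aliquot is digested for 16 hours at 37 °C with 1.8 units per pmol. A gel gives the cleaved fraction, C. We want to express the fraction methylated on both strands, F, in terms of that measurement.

Each molecule has zero, one or two methylated strands, so N + H + F = 1. The first class cuts completely and the last barely cuts. One methyl, on either strand, protects only partly despite adjoining the cleaved bond, so a fraction h of H cuts.

Hence C ≈ N + hH. Setting H and then N to zero gives max(0, 1 − C/h) ≤ F ≤ 1 − C.

Here h is very roughly 0.5, so half cleavage permits anything from no full methylation to 50%. That value is thinly supported, so measure h on matching hemimethylated duplexes.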